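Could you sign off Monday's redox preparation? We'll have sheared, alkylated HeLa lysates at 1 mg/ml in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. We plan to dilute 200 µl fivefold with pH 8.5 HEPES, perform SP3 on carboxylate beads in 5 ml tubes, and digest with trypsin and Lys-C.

Nearly. The dilution prepares for binding as though it happened in water, although it happens after a drastic solvent change. Expectations about what dissolves or repels often don't survive such a change. In your tubes, ethanol probably makes the denatured proteins aggregate on the beads even though both start out negative. Assuming otherwise understates capture, and leaves you with a dilute, alkaline sample needing five times the ethanol.

Your lysates can go directly onto the beads at pH 6.0, alkylating agent and all, and you should expect about nine tenths or more to bind. Skip the HEPES dilution and use ordinary microtubes. To each 200 µl, add 2 mg of beads in 40 µl and mix for five minutes. Shake with 400 µl of absolute ethanol for another five, collect magnetically, and wash twice with 80% ethanol.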